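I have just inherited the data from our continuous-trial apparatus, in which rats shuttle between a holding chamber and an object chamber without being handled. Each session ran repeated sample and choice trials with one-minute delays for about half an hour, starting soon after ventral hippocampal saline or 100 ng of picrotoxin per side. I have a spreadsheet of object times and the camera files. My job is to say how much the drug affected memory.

I need to watch the footage for seizure signs before averaging anything. I will timestamp wet dog shakes, facial twitching, wild running, clonus and loss of posture. Our dose is below the supposedly subconvulsive 150 ng and the procedure is gentle, but most rats could still show signs. They emerge around 5–30 minutes after infusion, covering nearly all these trials, so averaging would preserve any bias. Not every laboratory sees this, so I must look for myself.

Sampling comes next, because the drug can reduce it. I will compare it and locomotion between treatments, having first specified exclusions for convulsing rats and trials with under 5 seconds of exploration in either phase.

Then I can calculate (novel − familiar)/(novel + familiar), treating rats as the replicates, and ask whether the deficit survives in sessions with normal sampling and no signs. If it does not, or too few exist, I can claim only impaired novelty preference with those confounds. Video cannot exclude nonconvulsive seizures anyway.

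I will also propose counterbalanced muscimol sessions, since even one-minute recognition can depend on the dorsal hippocampus.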